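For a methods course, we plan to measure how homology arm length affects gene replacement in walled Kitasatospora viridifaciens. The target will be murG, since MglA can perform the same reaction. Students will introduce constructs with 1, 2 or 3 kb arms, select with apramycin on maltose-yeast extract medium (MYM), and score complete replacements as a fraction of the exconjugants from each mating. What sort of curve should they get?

Uneven mating efficiency would be most people's concern, but dividing by each mating's exconjugants allows for it.

The less obvious difficulty is that you are counting a genetic event through the survival of its product. That works only if newly made mutants can form colonies on the scoring plates. With a wall gene, neither a backup enzyme nor healthy growth of the established mutant guarantees that they can.

Here the event is recombination, and the product is a cell without MurG. Such mutants aren't recovered on MYM, so I would expect a line at or near zero for all three constructs. Students would conclude that even 3 kb is too short, or that arm length makes no difference, when the plates had hidden the replacements.

If you keep this target, select murG deletions on high-sucrose LPMA, and save MYM for afterwards. The mutants then grow normally on it, a difference that remains unexplained. Recovery frequencies aren't known, so try the exercise yourself before promising a measurable curve.

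Use LPMA containing 20% sucrose at 30°C, starting with an overlay of apramycin at 50 µg/mL after about 20 hours. Allow one to two weeks, and do all restreaking and backbone screening on LPMA. Count a replacement only when sensitive PCR shows no intact murG, and then have the students move their confirmed mutants promptly to MYM.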